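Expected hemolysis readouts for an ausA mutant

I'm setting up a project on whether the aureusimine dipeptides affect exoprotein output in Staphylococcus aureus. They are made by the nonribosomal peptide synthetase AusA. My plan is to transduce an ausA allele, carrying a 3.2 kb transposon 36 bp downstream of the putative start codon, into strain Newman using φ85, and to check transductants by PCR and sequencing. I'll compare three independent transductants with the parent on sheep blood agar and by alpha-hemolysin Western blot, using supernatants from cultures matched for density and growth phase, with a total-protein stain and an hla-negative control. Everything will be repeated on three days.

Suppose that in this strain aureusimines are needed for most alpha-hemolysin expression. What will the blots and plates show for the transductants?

I first wonder whether the insertion could leave enough AusA to hide the effect. A 3.2 kb transposon only 36 bp into the gene interrupts it after about twelve codons. Rescue would need transcription beyond the insertion and a downstream start yielding a functional multidomain enzyme in useful amounts. That is unlikely, so I expect a null, which LC-MS for aureusimines could confirm.

I also consider a stray sae or agr mutation, which could lower hemolysin independently. Three independent transductants make a chance mutation a poor explanation for a shared phenotype. Newman's overactive SaeS doesn't override the prediction either, since the supposed dependence applies to this very strain.

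I therefore expect all three transductants to show a much weaker alpha-hemolysin band than the parent at about 33 kDa, probably with a faint remainder, while the hla-negative control shows none. Their zones on sheep blood agar should be smaller or fainter, approaching those of that control. The plate difference may be modest, because Newman is weakly hemolytic on sheep blood and other hemolysins can contribute, so the blot will be the clearer readout.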